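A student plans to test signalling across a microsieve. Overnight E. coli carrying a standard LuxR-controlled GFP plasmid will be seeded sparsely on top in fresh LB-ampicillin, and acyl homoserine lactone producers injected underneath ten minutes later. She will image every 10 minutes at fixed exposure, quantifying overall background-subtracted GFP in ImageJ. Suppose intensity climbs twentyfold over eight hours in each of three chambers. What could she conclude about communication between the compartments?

The reporters start sparse in fresh, rich medium, so they will be multiplying during the eight hours of imaging. Overall GFP intensity depends on both the number of cells and the brightness of each, and only a change in brightness would point to signalling. Standard LuxR-controlled promoters are somewhat leaky, so even uninduced cells make some GFP. Background subtraction removes the signal from the medium and device, but leaves this cellular fluorescence in the measurement.

Could growth account for a rise this large? Twentyfold takes only about 4.3 doublings. At roughly 30 to 60 minutes per doubling, that needs about two to four and a half hours, which fits comfortably within the experiment even after a lag. A sparse inoculum has room for that much growth, so the entire increase could occur with no change in GFP per cell. Agreement among three chambers does not help, because the cells would grow in all three. Nor does the ten minutes before injection establish how an uninduced population would behave.

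She can therefore conclude that total fluorescence rose reproducibly, but not that the compartments communicated. Acyl homoserine lactone may well have crossed the sieve and induced the reporters, but this measurement cannot separate that from growth.

She should repeat the experiment alongside identically seeded chambers with isogenic non-producers underneath, and include synthetic acyl homoserine lactone as a positive control. She should also measure GFP per cell, or normalise it to a constitutive second fluorescent protein. If her existing images resolve single cells, their brightness would give a useful first indication. A rise in GFP per cell with producers, clearly above that with non-producers, would support signalling across the sieve.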